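The calcium dye Fura-2 is lit alternately at 340 and 380 nanometres, and one signal is divided by the other, supposedly cancelling any fading. But the two can fade at different speeds, so a resting cell appears to gain or lose calcium. A self-correcting measurement works only while its reference changes as expected.

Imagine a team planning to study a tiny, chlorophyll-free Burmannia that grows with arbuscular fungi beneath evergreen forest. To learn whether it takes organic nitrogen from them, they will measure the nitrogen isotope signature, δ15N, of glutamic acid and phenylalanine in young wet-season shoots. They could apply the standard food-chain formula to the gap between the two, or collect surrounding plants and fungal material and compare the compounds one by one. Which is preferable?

The formula's attraction is that each sample carries its own correction. As with the dye, anything acting unequally on the pair in an unforeseen way ends up in the answer. Glutamic acid is meant to register feeding, while phenylalanine, like the second wavelength, supplies the reference. Here, however, the fungus raises the first and the plant then raises the second. The steps cancel, and a plant living on fungi scores about 1 or less, like a self-feeding herb. Microscopists can estimate their drift before stimulating a cell. A harvested shoot offers no such earlier record, so the baseline must come from outside it.

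The team should take the second route. In fungus-fed plants, phenylalanine ends up about 11–20 parts per thousand above the fungus and glutamic acid barely budges, although direct comparisons remain few. They should gather several self-feeding species beside the target in replicate 2 × 2 m plots, using heavily colonised roots as a rough substitute if pure fungus is unobtainable. The pattern to seek is clear enrichment of both compounds over the neighbours, and greater enrichment of phenylalanine than glutamic acid over the fungus.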